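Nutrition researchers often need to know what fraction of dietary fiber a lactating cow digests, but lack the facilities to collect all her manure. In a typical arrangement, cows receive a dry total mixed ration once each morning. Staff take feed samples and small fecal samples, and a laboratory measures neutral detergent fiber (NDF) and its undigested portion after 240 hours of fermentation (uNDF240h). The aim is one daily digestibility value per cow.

Collect feces about 8 hours after feeding, or average samples from 12 and 24 hours, and repeat for three days. The reason follows from treating uNDF240h as a tracer that passes through intact.

Let Rd be NDF divided by uNDF240h in the diet, and Rf the same ratio in feces. Each gram of tracer enters with Rd grams of fiber and leaves with Rf grams, so digestibility (%) = 100 × (1 − Rf/Rd).

Rd is fixed by the ration, but Rf cycles, because fecal tracer fluctuates proportionally more than fecal fiber. Tracer is usually scarcest 0–4 hours after feeding, which raises Rf and depresses the estimate. Near 12 hours it peaks and inflates the estimate. At 50% digestibility, a 4% error in Rf shifts the answer by two points, and revisiting the same hour never averages that away. The 8-hour sample catches the rising curve near its mean, while the pair balances crest against trough.

This pattern is only lightly documented. Verify it against composites taken every 2–3 hours, and map the curve afresh with silage, other feeding schedules, bunk competition, or early lactation.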